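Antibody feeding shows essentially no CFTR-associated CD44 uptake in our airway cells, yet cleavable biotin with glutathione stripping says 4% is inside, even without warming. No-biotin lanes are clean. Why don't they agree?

Your 4% is most likely surface biotin that survived stripping. Endocytosis is negligible on ice, and 96% removal is normal for glutathione, so the assays probably agree. Clean no-biotin lanes exclude nonspecific binding of unlabeled protein, but say nothing about stripping.

I'd check these in order:

1. Test whether a stronger strip lowers the residual. Try three 15-minute rounds of fresh 50 mM glutathione at pH 8.6, or 50 to 100 mM MesNa. Wash mucus off before labeling, and strip both sides if the cells are on filters.
2. If it persists, look for damaged cells admitting the biotin reagent. Blot the pulldown for a cytosolic protein such as GAPDH. If that is positive, wash more gently and keep calcium and magnesium in the buffers.
3. Exclude accidental warming by keeping plates on a metal block on ice, with every solution chilled.

Then compare cold, stripped cells with cells warmed for 2, 5 and 15 minutes before stripping. Subtract the cold value and divide by the unstripped surface signal, using transferrin receptor as a positive control.

If CD44 stays at baseline while the control rises, report uptake as below detection. If it rises with warming, revisit the feeding assay, because the antibody may dissociate or hold CD44 at the surface. A Fab fragment or another clone would test that.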